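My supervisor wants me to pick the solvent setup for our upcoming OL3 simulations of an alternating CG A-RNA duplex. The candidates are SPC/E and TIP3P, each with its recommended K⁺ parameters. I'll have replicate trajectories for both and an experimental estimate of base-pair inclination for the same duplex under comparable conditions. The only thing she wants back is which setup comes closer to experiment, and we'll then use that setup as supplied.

I should run the two matched setups and compare each directly with experiment. I expect the SPC/E one to give roughly 1–2° more inclination, and I know that much of this comes from its potassium parameters. If I were going to explain the gap in terms of hydration, I'd need to trade the ion sets in both directions, with equal boxes and ion counts.

This job only asks which package fits better, though, and we'll be using its water and ions together. Dividing the gap between them wouldn't change the ranking.

So I'll keep the conditions alike, remove equilibration, and average inclination without the last two base pairs at either end. I'll use the same base pairs and the same definition of inclination for the experimental value. Then I'll take each setup's absolute deviation from that value and weigh it against replicate spread and experimental uncertainty. If they can't be told apart, I'll say that either will do. Otherwise I'll recommend the closer one, naming its water and ion parameters together.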